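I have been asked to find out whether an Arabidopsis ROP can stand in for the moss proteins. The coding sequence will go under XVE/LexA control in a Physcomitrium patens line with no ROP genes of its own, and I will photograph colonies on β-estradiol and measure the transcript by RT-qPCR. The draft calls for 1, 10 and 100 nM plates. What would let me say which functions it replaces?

Moss ROP2 rescues in stages below 1 nM, where doubling the dose can change development, so the draft could skip similar stages for this homolog. Other lines need 1 µM for full induction, so failure at 100 nM would settle nothing.

Morphology should locate my thresholds even if, as seems likely, neighbouring low doses shift expression too slightly for RT-qPCR. Where colonies change, I'll try finer steps. If 1 µM adds transcript or rescue, I'll titrate between 1 nM and 1 µM.

Every transformant goes on 0, 0.02, 0.2, 0.4 and 0.9 nM and 1 µM.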